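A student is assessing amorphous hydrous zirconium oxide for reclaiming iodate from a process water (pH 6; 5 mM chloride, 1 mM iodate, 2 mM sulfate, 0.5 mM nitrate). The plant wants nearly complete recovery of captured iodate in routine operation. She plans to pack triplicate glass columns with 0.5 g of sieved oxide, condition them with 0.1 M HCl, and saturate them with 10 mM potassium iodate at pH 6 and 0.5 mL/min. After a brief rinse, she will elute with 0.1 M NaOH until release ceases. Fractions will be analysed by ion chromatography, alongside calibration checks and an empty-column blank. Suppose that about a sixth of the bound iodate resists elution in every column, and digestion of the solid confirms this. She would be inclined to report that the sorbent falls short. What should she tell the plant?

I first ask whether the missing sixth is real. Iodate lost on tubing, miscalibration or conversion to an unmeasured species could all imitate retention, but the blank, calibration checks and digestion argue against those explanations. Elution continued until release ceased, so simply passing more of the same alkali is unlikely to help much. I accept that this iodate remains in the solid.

Does it carry over to the plant's feed, though? She used pure 10 mM iodate, while the plant has 1 mM iodate competing with 2 mM sulfate. Reasoning predicts lower capacity but cannot predict recovery. The little experimental evidence available suggests that the residue largely disappears with dilute, sulfate-bearing feed, for reasons that remain uncertain.

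If she changes nothing, every column will give about 83%, digestion will agree, and she will mistake a reproducible effect of her loading solution for a defect of the sorbent.

She should tell the plant that nearly complete recovery is still likely, at reduced capacity. She should confirm this on fresh 0.5 g columns, loading process water and stripping with 0.1 M NaOH for four acid-reconditioned cycles, and report the first separately because it can run low.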